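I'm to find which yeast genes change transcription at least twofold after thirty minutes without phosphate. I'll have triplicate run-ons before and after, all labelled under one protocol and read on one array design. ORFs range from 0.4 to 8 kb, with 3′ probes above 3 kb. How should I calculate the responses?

The spread of sizes makes me pause, since a readout that depends on a side property flatters whatever has the right amount of it. Bacterial surfactant halos reflect travel as well as activity, which is probably why a potent strain can make a modest ring. Yeast run-on similarly favours short ORFs, falling with length faster than Pol II ChIP even after division by genomic DNA. To rank genes by rate, I'd subtract the gap between those curves within each probe class.

But that distortion needs different lengths on the two sides of a comparison, and each of my ratios compares a gene with itself. A constant factor cancels. I'll normalize as usual, calculate each gene's after-to-before ratio, and use the triplicates to test the twofold changes.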